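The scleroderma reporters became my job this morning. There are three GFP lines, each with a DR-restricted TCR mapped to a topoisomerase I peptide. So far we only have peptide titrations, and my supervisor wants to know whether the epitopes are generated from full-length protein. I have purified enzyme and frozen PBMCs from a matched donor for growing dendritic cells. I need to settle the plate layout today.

Every nucleated cell makes topoisomerase I, so my "empty" dendritic cells might stimulate a good TCR and flatten its fold change. I'll split unloaded and loaded wells between anti-DR and isotype, each at 10 µg/mL, and repeat the layout with that donor's monocytes. Isotype minus blockade on unloaded cells gives me the HLA-dependent baseline. If that's high, the TCR stays, and I'll read loaded minus unloaded on monocytes, which may be quieter. Precedent is sparse, so attributing that baseline to topoisomerase will take knockdown and more donors matched only at the restricting allele.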